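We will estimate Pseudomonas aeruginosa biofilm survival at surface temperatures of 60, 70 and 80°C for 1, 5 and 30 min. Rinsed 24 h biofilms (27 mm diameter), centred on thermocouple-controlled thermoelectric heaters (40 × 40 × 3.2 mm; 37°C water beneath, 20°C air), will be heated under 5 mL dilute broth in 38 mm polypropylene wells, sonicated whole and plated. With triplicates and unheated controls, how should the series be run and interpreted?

I first wonder whether the whole biofilm experiences the thermocouple's temperature. A cool rim could dominate survival after whole-film sonication, since the outer millimetre holds about 14% of the area, and several degrees would matter. But the film stops 6.5 mm short of the nearest edge, heat is delivered across the module, and its ceramic face spreads it. I estimate edge loss to air at roughly half a watt, against several watts passing into the broth, and polypropylene conducts poorly. I would expect a rim deficit of around a degree or less, small beside 10°C steps.

Could cooler broth spare the top of the film? At a rough steady flux of 5 kW/m², a 100 µm watery layer drops under 1°C, so the cells should track the surface closely.

Timing also differs from the nominal exposure. The broth takes roughly 900 J to warm from 37 to 80°C, so ramps and transient gradients matter most at one minute, and little at thirty.

I would run all nine combinations as planned, timing from arrival at the set point, logging the temperature trace and cooling promptly. I would cover the wells against evaporation and hold controls at 37°C for matching times, with identical sonication. I would report log reductions in CFU per biofilm against those controls, giving empty plates as below the detection limit. The results can be read as survival at the stated surface temperatures, with the one-minute values including their ramps and no edge correction needed.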